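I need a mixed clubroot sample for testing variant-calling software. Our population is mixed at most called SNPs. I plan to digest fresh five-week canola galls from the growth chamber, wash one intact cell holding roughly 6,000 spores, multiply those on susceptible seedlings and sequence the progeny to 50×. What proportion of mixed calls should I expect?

All your starting spores come from one enclosure. Offspring formed in a confined space can be numerous yet have very few ancestors, so counting them says little about their variety.

Here the enclosure is a root cell, which is probably dominated by one genotype, and passage through seedlings may narrow things further. Expect about 1% mixed calls or less. You could end up blaming the software for missing variation that isn't there.

Use spores purified from the parent galls as your mixed sample. Keep the single-cell isolate as a candidate for the opposite control, since such isolates are usually nearly pure and establish far more reliably than single spores. Sequence both, with identical filters of depth at least 10 and minor-allele frequency at least 5%. If an established caller finds about 1% or less of the isolate's SNPs mixed, it is also fit for resistance testing.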